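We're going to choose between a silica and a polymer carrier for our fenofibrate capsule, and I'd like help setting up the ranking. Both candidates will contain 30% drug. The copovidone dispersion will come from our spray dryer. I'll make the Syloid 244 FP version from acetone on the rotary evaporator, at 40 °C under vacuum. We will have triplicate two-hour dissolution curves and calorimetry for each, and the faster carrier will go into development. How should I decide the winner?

Change the silica preparation before ranking anything. Cool vacuum evaporation typically leaves this formulation about 25 percentage points lower in release than atmospheric boiling does, so you could reject silica for the way it was made. Calorimetry would not protect you, since nearly amorphous powder can still release slowly.

1. Dissolve 2.4 g fenofibrate in 100 mL ethyl acetate and add 5.6 g Syloid. Boiling acetone gives equally good fresh powder, but its release declines in storage.
2. Evaporate at 77 °C and 50 rpm, open to the atmosphere, until no liquid shows, allowing up to 30 minutes. Only afterwards, dry below 10 mbar for 30 minutes.
3. Test each carrier at 150 mg drug in 900 mL of 0.1 M HCl with 0.01 M sodium dodecyl sulfate and 0.034 M NaCl, paddle-stirred at 37.5 °C. Sample from 5 to 120 minutes.
4. Calculate f2 = 50 log10[100/√(1 + D)], where D is the mean squared difference in percent released across time points.

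If f2 is below 50, the profiles differ, and you should advance the carrier with the higher sustained release.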